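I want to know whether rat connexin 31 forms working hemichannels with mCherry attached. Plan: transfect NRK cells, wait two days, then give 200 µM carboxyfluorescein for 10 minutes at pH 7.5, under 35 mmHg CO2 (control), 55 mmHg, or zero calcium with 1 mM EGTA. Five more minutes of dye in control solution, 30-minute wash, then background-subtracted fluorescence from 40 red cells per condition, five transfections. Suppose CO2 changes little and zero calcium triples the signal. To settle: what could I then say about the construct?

I could say very little about the construct. That result would show a dye pathway opened by calcium removal in these cells, but it would not show that connexin 31-mCherry provides it.

The difficulty is the host. Its own channels would matter little in a line with almost no connexin, but NRK cells express abundant connexin 43. Those hemichannels open when extracellular calcium is removed and pass carboxyfluorescein, so they could plausibly account for the whole threefold rise. A dead construct and a working one could therefore give the same result.

Nothing in the plan separates the two. Red fluorescence shows that the protein is made, without showing that it reaches the surface or opens. Background subtraction does not remove uptake through native channels, and the 35 mmHg control has those channels mostly closed. Five transfections would reproduce the same ambiguity. Non-red neighbours are also a poor comparison, because NRK cells are well coupled and dye can spread between them during the 30-minute wash.

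The flat CO2 response would mean only that 55 mmHg caused little extra loading. I could not call the construct insensitive to CO2, since that depends on zero calcium first establishing that it can open at all.

I should move to a connexin-deficient host, such as HeLa DH or a connexin 43 knockout, and run mCherry-only cells through all three conditions alongside the fusion. Untagged connexin 31 with a separate marker would show whether any failure is due to the tag. I will compare them using each transfection as one replicate. If zero calcium loads the fusion cells well above the mCherry-only cells, I can then conclude that the construct supports working hemichannels and interpret its CO2 response.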